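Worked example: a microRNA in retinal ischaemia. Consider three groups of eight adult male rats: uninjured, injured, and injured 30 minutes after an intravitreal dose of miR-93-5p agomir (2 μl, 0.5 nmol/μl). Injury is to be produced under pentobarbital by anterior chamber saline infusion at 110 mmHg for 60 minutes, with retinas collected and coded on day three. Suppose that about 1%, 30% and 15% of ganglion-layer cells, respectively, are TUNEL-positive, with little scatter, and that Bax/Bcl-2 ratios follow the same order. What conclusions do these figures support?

If I imagine this conclusion later proving wrong, where would the error have entered? The uninjured group checks background staining and coding protects the counts, but neither can reveal what the injection does by itself. Only the treated eyes receive a vitreous puncture and 1 nmol of modified RNA, roughly 20 μM in a rat vitreous. Wounding, especially nicking the lens, can release survival factors, and oligonucleotides can activate glia regardless of sequence. Bax/Bcl-2 would follow such protection too, so its agreement doesn't settle the cause.

How large would that effect need to be? It would have to prevent half the labelling after an hour of severe ischaemia, consistently across eight animals. Thirty minutes leaves little time for preconditioning that needs new protein, although a wound response could still act over the following days. Accidental lens injury should give a few unusually protected eyes, which fits poorly with the small scatter. Both injured groups already undergo anterior chamber puncture, and any toxicity from the RNA would tend to hide a benefit. I can believe in a modest nonspecific contribution, but I doubt it explains the whole difference.

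I would conclude that ischaemia and reperfusion cause substantial ganglion-layer apoptosis, and that agomir pretreatment roughly halves TUNEL labelling on day three, with a matching fall in Bax/Bcl-2. Protection by miR-93-5p is the likeliest explanation, though claiming sequence specificity would need an injured group given scrambled agomir. The figures don't establish lasting ganglion cell survival, a molecular target or benefit from dosing after injury.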